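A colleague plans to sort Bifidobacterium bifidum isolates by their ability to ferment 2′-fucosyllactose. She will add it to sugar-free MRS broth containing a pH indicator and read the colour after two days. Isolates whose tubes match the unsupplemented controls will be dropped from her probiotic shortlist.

Reading one broth is customary, but cannot separate inability from a medium effect. Clostridium perfringens looks negative on this sugar in Reinforced Clostridial Medium yet consumes it in yeast-Casitone. Whether B. bifidum behaves similarly needs checking.

She should repeat negatives in a second medium, with a known user, and measure the sugar remaining. Beyond that, an intact GH95 fucosidase gene warrants more media chiefly with predicted secretion or a fucosyllactose transporter. She should check both, though neither guarantees use. Every isolate stays shortlisted until the repeat is read.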